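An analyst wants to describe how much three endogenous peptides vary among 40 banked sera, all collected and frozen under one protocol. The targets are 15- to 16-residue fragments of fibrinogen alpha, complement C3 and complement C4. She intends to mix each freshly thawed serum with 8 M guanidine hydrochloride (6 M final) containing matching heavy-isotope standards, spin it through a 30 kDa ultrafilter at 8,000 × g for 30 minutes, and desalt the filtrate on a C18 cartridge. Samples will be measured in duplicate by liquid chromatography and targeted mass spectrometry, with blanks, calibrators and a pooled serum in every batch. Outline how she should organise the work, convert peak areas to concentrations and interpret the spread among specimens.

Let's imagine that our blanks, calibrators and pool all pass, yet the spread is misleading. Where could that happen unseen? Proteolysis during preparation is one candidate, but 6 M guanidine unfolds serum proteases, and the heavy standards would share any residual degradation, along with filter and cartridge losses. Guanidine also releases carrier-bound peptide, so light and heavy should behave alike. With prompt mixing after thawing, we can dismiss this.

So we go back to before the standards arrived. Fibrinogen and complement fragments are generated and trimmed while blood clots, and our controls cannot see that history. Large differences in clotting time could dominate the spread, but one collection protocol makes that much less likely. We can check against recorded processing and storage times, remembering that we are describing serum, whose levels need not match circulating ones.

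We therefore proceed as planned. We distribute sera across batches, thaw them uniformly on ice, and immediately add three volumes of spiked guanidine, preparing the duplicates separately. We convert light/heavy area ratios through each peptide's calibration curve. If calibrators are treated exactly like serum, that gives serum concentration directly; if they are expressed as concentrations in the guanidine mixture, we multiply by four.

For each peptide, we report the median, interquartile range and number below quantification. Duplicates and the pool estimate analytical variance, which we subtract from the total, preferably on a log scale, halving the within-batch component for duplicate means. What remains is real variation among these sera under this protocol.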